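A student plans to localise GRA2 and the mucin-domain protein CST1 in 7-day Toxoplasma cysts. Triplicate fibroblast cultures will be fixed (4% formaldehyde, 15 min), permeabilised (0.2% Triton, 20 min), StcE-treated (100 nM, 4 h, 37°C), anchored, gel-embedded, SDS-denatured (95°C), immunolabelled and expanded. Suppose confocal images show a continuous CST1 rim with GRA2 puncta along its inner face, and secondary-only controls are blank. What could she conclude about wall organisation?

The reagent most likely to alter this wall is StcE, since CST1 is itself a mucin-domain protein and digestion precedes anchoring. Cleavage could remove epitopes or release fragments. However, StcE cuts selectively within densely O-glycosylated sequences, and formaldehyde has already crosslinked the surrounding protein. Damage sufficient to mislead should leave a weak, broken or smeared rim, whereas this one is continuous. GRA2 is not an expected substrate, and released protein would more likely wash away than gather along one face. Loosening the mucin should also help the wall expand evenly.

Triton and hot SDS could extract membrane-associated GRA2 or change which epitopes are accessible. That limits claims about abundance, but fixation precedes Triton and anchoring precedes SDS, so wholesale relocation is unlikely. Labelling after denaturation also makes antibody exclusion from the wall a poor explanation.

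She can reasonably conclude that the wall of these 7-day cysts is spatially organised, with a continuous CST1-containing layer and discrete GRA2-rich sites on its matrix-facing side. The images do not establish direct binding between the proteins, and native thicknesses or distances would require a locally calibrated expansion factor.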